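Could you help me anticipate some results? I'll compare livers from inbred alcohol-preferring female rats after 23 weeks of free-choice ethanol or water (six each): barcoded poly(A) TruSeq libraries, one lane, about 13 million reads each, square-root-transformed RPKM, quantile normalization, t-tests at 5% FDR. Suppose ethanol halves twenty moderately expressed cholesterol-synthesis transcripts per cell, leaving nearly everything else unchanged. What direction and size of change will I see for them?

RPKM responds to a transcript's share of the sequenced poly(A) RNA. Twenty moderately expressed transcripts make up little of that pool, so halving them barely changes the denominator. Even if they totalled 1%, other values would rise by only about 0.5%.

Technical bias could mimic or hide a decrease, for example through unequal RNA degradation or library composition. To erase this effect, however, it would have to double these particular transcripts consistently in the ethanol group. A shared lane and a nearly unchanged transcriptome make that unlikely. Quantile normalization distorts results when overall distributions truly differ, which they scarcely do here. Without an ethanol effect, the ratios would scatter around one, with no reason for a coordinated fall.

The twenty transcripts should therefore appear down-regulated, at about 0.5 times control RPKM, or a log2 change near −1. On the square-root scale, that becomes about 0.71 times control, so ratios should be squared before being quoted as fold changes. Roughly hundreds of reads per gene should measure this adequately, although variation among six rats per group may leave some short of 5% FDR.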